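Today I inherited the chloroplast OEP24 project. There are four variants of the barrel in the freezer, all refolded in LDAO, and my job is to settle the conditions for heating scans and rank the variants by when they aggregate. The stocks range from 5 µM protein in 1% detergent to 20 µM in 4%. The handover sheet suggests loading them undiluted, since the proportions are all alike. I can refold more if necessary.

The same barrel can give different midpoints at the same detergent-to-protein ratio. When both concentrations go up, protection from detergent can win over the harm from extra protein, and a large surplus of micelles doesn't mean that protection has levelled off. Undiluted, these stocks might just rank by LDAO content.

First I'll label everything in molar units. At about 43 mM per 1% LDAO, the stocks contain 43 to 172 mM, each near 8,600:1.

Most of my effort should go into two sets of samples from one variant. Set A will contain 5, 12 and 25 µM protein, all in 1% LDAO. Set B will be twofold dilutions in detergent-free buffer, from 20 µM in 4% down to 2.5 µM in 0.5%. I expect concentrating to lower the midpoint in A and raise it in B, so A alone could point me the wrong way. There is little evidence on how widely this holds, and I need OEP24's own slopes.

Before heating, I'll examine each sample for oligomers and record a circular dichroism spectrum. Too little detergent could change the starting material.

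Next I'll follow absorbance at 340 nm at 0.5, 1, 2 and 5°C/min, subtracting blanks with equal LDAO. I'll extract the midpoint Tm from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], letting the baseline, rise and width vary. A flat trace gets no number.

Plots of Tm against concentration and ramp will show where the behavior is linear. Within that region I want dilute, well-folded protein whose transition finishes, probably around 5 µM, 1% and 1°C/min. Even there the settings affect Tm, so all four variants must share all three.

Finally, I'll confirm the ranking with fresh refoldings and run parallel dichroism melts at 215 nm. Those midpoints get their own column, and neither column represents equilibrium stability if aggregation is irreversible.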